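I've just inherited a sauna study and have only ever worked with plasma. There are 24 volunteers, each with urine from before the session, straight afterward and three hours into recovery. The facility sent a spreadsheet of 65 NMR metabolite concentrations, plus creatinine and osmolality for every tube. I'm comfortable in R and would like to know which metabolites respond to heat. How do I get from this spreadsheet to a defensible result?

Dilution needs correcting, since sweating concentrates urine and drinking afterward dilutes it.

- Plot osmolality by time, and set aside metabolites unquantifiable in over 20% of samples at any time point, checking whether any appear only after heat. Don't fill nondetects with a constant.
- Plot raw concentrations against osmolality on log axes within each time point. Slopes near one support normalizing. Examine flat metabolites unnormalized (often methanol, ethanol and acetone), because dividing them creates false changes.
- For the rest, apply probabilistic quotient normalization, dividing each sample by its median ratio to the median baseline profile, then take log2.
- Fit `lmer(y ~ time + (1 | id))` with lmerTest and time as a factor. Compare both later times with baseline using emmeans, applying Benjamini-Hochberg correction across all contrasts.
- Report fold changes with confidence intervals, and compare with osmolality and creatinine normalization, though all three share that artifact.

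Without a control session, describe changes as associated with the sauna, since time of day and drinking also contribute.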